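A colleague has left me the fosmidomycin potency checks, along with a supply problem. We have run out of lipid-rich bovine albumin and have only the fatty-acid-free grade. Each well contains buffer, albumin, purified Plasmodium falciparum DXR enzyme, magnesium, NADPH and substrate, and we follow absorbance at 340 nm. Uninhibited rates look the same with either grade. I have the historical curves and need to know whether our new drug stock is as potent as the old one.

Does the lipid matter here? It would in a blood-stage culture. Parasites whose isoprenoid synthesis is blocked can phosphorylate outside prenols and keep prenylating proteins. Even 10% human plasma provides enough, probably as geranylgeraniol, that stripping its lipids lowers the IC50 roughly threefold. Neither stripped plasma nor lipid-rich albumin gives those cultures a baseline without salvage.

My wells, though, contain purified enzyme. They have no prenol kinase, no protein prenylation and no growth to rescue. I am measuring the inhibited reaction itself, and a downstream product cannot bypass that. The ordinary stock comparison will do.

First, I will make one master mix with the albumin we have. I will keep enzyme, magnesium, NADPH, pH and temperature at their established values, and use our usual substrate concentration, because substrate competes with the inhibitor.

Second, I will dilute the old and new stocks side by side, in triplicate, centered on the historical IC50. I have no reason to move the range. Each plate will include uninhibited wells and blanks without substrate.

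Third, I will give every well the same preincubation before starting the reaction with substrate. Fosmidomycin inhibition develops slowly, so uneven timing could make identical stocks look different.

Fourth, I will measure slopes over our standard window, subtract the blank, and divide by the uninhibited rate. Then I will fit a four-parameter logistic curve to each stock and confirm that both plateaus are covered.

Finally, I will repeat with fresh dilutions on three days and calculate the geometric mean of IC50(new)/IC50(old). If it falls within our usual acceptance limits, and the old stock agrees with its history, I will release the new stock. The albumin change needs only a line in the record.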